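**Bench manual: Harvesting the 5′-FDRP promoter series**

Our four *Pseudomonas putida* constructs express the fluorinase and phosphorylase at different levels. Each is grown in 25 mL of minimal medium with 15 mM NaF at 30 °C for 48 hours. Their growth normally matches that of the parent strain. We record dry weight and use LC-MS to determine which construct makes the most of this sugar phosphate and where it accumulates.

1. Centrifuge and save the supernatant, because it probably holds most of the 5′-FDRP despite the molecule's charge. Fluoride can compromise membranes without changing growth curves.
2. Prepare submicromolar standards in parent-strain spent medium, since released product is dilute.
3. Assay the wash and pellet too, with spiked duplicates, because handling losses can exaggerate the share outside.
4. Sum concentration times volume divided by recovery over all three fractions, and rank by total per dry weight. Pellets alone can make good producers look inactive.
5. Report product in the medium as "extracellular," because these measurements cannot separate leakage from export.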